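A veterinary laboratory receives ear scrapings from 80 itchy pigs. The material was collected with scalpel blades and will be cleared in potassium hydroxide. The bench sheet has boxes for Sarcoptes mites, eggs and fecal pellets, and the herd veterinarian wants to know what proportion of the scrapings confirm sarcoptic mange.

**1. Most people would scan every field and tick the three boxes. What would they miss?**

Blades slice mites, and hatching larvae leave broken shells. A slide holding only these remains fits no box and may be called negative despite a complete scan.

**2. How should the sheet change?**

Read at 100× against reference images, scoring five findings separately:

- Mites have mouthparts and most of the body in one field.
- Eggs have unbroken shells.
- Mite fragments are detached mouthparts, body pieces or legs.
- Shell fragments are joined or single halves, slivers or scraps.
- Pellets must form piles, confirmed by two experienced readers if nothing else appears.

Get a second opinion on slivers and scraps. Divide slides with any accepted finding by slides examined.

**3. How much difference should we expect?**

In human scabies, up to about a third of positives could be lost, but that evidence is thin and may not transfer to pigs. Measure the difference by calculating positivity with and without fragments. A negative scraping still cannot exclude mange.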